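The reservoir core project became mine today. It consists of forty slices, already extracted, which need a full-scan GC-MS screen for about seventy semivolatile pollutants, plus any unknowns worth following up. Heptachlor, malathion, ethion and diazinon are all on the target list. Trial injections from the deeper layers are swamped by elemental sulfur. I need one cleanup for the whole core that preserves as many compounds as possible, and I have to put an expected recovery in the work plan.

Those four pesticides are the ones EPA Method 3660B says copper can degrade, which makes it tempting to rule copper out. What matters most, though, is its form. The warning is about fine powder, and applying it to coarse granules could put my forecast tens of percentage points too low. For granules I can write down about 85–90% from solvent for all four. Ranking them by reactivity would only exaggerate their differences.

Tetrabutylammonium sulfite sounds safer, but it is more laborious and can recover a minority of compounds poorly. That matters when I am looking for unknowns, so granules come first.

1. I will order high-purity copper of 10–40 mesh, about 0.4–2 mm.
2. In the hood, I will activate it with concentrated hydrochloric acid, then give it three rinses of ultrapure water, three of methanol and three of dichloromethane.
3. Each extract will get roughly half a teaspoon at a time, until the latest addition keeps its color.
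4. The vials will spend the night in the refrigerator and get more copper if discoloration resumes.
5. Before committing the core, I will put triplicate standards through this procedure. Recovery (%) is 100 × treated response ÷ untreated response, with each normalized to an internal standard added after cleanup.
6. I will include a treated blank, since phthalates and adipates can turn up.
7. I will repeat the check on a spiked core extract, subtract the native amounts, and confirm that the sulfur peak at m/z 64 and 256 is gone.

An occasional compound may lose half even on granules, so I will inspect each target. If I compare cleanups, I will look at the 10th percentile, because medians hide the casualties. Should the four pesticides land well below 80%, I will check particle size, leftover acid and dose before switching.

The supporting evidence is narrow, covering isooctane at around 1 ng/µL. I cannot assume it holds for real matrices, other solvents, much lower levels, warming or longer contact.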